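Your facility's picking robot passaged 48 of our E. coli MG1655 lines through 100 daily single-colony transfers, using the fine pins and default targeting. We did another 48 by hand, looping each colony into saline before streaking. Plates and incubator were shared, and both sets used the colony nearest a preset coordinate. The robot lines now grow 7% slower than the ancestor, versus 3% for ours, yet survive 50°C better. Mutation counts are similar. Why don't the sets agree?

My best bet is that the sets sampled different cells. A fine pin aimed at the colony center picks mostly old, starved cells, which could favor stress tolerance at the expense of growth at every transfer. Your saline step mixes in the growing edge. Such selection can change which mutations persist without noticeably changing their number.

- Check your sequences for genes hit repeatedly in the robot lines, especially rpoB, rpoC, spoT and RpoS regulators, and confirm that a few outliers aren't driving the averages.
- Ask us to confirm where the pins landed and to check pin cooling, since residual sterilization heat could also select for survival. Comparing viable counts from normally cycled and fully cooled pins tests this overnight.

Next time, have whole colonies, including the rim, suspended and mixed before robotic streaking, or do the same by hand. Analyze the existing sets separately, and report how each was picked.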